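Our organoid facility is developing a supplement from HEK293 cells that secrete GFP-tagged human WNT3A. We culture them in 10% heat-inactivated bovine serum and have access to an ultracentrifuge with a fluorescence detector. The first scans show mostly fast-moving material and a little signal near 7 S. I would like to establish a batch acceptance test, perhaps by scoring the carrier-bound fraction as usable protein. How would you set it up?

First, make matched batches with unheated serum, heat-inactivated serum from the same lot, and that heated serum supplemented with purified afamin. Prepare all three before they reach the cells. For mouse Wnt3a, treating serum at 56 °C impairs formation of the afamin complex and leaves mainly high-molecular-weight assemblies. Your proposed score could therefore reflect serum handling and reject useful batches. The evidence comes chiefly from tagged mouse protein in L cells, so verify each assignment in your system.

1. Collect the three batches and nonexpressing controls in low-fluorescence medium. Avoid detergent and concentration, as either can change assembly.
2. Sediment at 42,000 rpm and 20 °C, then fit c(s).
3. Measure viscosity η and density ρ, and apply s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ), where v̄ is partial specific volume and w refers to water at 20 °C.
4. Provisionally assign 7.0 S to the afamin complex, 9.6 S to a probable trimer, and faster signal to larger assemblies of unspecified mass. Treat a 4.2 S peak also found in controls as background.
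5. Compare fractional areas. Heating should reduce the 7 S share, added afamin should restore it, and afamin immunodepletion should shrink it. If human WNT3A behaves like mouse, about half the signal will remain in large assemblies even with unheated serum.
6. Measure reporter activity per background-subtracted GFP fluorescence. The large forms appear to be active, so potency may hold steady as the complex declines.
7. Co-culture the producers with cells secreting the Frizzled8 cysteine-rich domain. A shift toward 6.0 S supports dissociable assemblies, whereas inactive, disulfide-linked oligomers dissociate poorly.

Base acceptance on activity, and use the sedimentation profile to monitor consistency under one fixed serum treatment. If your application requires afamin-bound WNT3A, specify unheated or supplemented serum.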